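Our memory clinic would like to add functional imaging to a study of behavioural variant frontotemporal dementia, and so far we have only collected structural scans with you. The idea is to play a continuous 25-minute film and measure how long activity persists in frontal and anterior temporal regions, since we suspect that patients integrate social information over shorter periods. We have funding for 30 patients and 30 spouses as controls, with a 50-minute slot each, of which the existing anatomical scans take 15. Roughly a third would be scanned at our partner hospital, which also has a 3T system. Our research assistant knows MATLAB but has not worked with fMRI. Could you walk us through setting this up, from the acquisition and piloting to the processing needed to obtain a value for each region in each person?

I'd run the film as one continuous scan and measure how quickly each region's autocorrelation decays. Allow eight minutes for settling, two for reversed phase-encoding scans to correct distortion, and 25 for the film, then finish with the anatomicals, T1 first.

Orbitofrontal and anterior temporal cortex suffer signal dropout, so use multi-echo EPI if both sites can. Start with 2.5 to 3 mm voxels, a TR near 1.5 s, echoes near 13, 31 and 49 ms, multiband 3 or 4 and in-plane acceleration 2. Otherwise, use single-echo with 2.4 mm voxels and a TE of 25 to 30 ms. Match settings across sites, especially TR, and scan each couple at the same site so that scanner isn't confounded with diagnosis.

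Pilot three volunteers on both scanners, then two or three patients, checking coverage, audibility and tolerance. Choose an easily followed social film, start it from the scanner trigger, monitor wakefulness by camera and ask comprehension questions afterwards. If patients struggle, split it into two runs for everyone. Plan for losing perhaps a quarter of patients to movement or early stopping.

Have your assistant take the pilots through the whole analysis before you recruit. Run fMRIPrep, adding tedana for multi-echo data, and inspect the registrations, which atrophy can upset. In MATLAB, regress out motion, white matter and CSF signals and drift below 0.01 Hz, without smoothing or low-pass filtering. Average grey matter signals within each region of an atlas such as Schaefer 200. Compute the autocorrelation, omitting frames with over 0.5 mm displacement, and interpolate the lag where it falls to 0.5. That gives one value in seconds per region per person.

Compare groups in a few prespecified regions, adjusting for age, sex, site and motion. Check that differences survive adjustment for regional atrophy and temporal SNR (the mean before denoising divided by the standard deviation over time). Thermal noise can make signals look faster and mimic your prediction, but regional averaging suppresses it, and slow artefacts near the sinuses can make poor signal look more persistent instead. The direction varies with acquisition and processing, so plot persistence against temporal SNR at each site, starting with the pilots. Check that the adjusted regional pattern agrees across sites, with visual cortex as a good-signal reference, and trust the ordering of regions more than the absolute seconds. Persistence alone doesn't demonstrate social integration, so also relate it to social comprehension scores.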